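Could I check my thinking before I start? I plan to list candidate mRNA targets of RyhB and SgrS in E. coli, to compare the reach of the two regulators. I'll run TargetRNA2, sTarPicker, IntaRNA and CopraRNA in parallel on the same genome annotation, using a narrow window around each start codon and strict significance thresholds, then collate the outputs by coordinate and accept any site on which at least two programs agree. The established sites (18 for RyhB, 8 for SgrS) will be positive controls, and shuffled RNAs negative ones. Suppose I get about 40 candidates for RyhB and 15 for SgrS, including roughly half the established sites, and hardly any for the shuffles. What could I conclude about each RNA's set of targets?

I'll follow a real binding site from the transcript to your final count. First it has to fall inside the window. Many do, since blocking ribosome entry is a common mechanism, but these RNAs can also act farther upstream, within coding sequence or between genes of an operon. A site outside the window is lost to all four programs together, so consensus cannot rescue it.

Next it must pass strict thresholds, where short or interrupted duplexes that rely on Hfq can drop out. Poorly conserved sites are also disadvantaged in CopraRNA. Finally, two programs must agree on its coordinates. How much would these steps have to lose to matter? Missing a tenth would leave a reasonable inventory, but your controls show about half missing, with only around 9 of 18 and 4 of 8 recovered. Established sites probably favour the conventional kind, so recovery of unknown ones could be worse.

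Could I double both counts and keep the ratio? That assumes equal losses, and four out of eight is compatible with very roughly 20–80% recovery. That uncertainty is comparable to the 2.7-fold difference between your lists, and the two RNAs may differ in how often they use unconventional sites.

I also wonder what gets in wrongly. The clean shuffles argue against indiscriminate matching, but shuffling destroys accessible seeds and conservation, so it can understate false positives. CopraRNA also builds on IntaRNA, making their agreement only partly independent evidence.

I would conclude that you have about 40 and 15 plausible candidates for pairing near start codons, with each list missing many real targets and probably including some false ones. Absence from a list says little. RyhB may well have the broader reach, but these counts establish neither the size of each set nor their ratio. I would trace where each missed control dropped out, rerun across whole transcripts with looser thresholds, and compare reach using short pulse expression with RNA-seq and ribosome profiling, supported by RIL-seq or reporter tests.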